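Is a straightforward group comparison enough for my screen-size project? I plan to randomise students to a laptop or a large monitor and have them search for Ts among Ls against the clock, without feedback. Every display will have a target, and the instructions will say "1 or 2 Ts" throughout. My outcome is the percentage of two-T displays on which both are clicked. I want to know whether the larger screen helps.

**Best answer:** Yes, compare that percentage between the groups and keep your instructions.

Promising a target needs thought when the outcome is a subsequent search miss score, in which pair accuracy is subtracted from a baseline built from lone-target hits. In timed letter searches without feedback or empty displays, students told "1 or 2" have a higher baseline than those told "0, 1, or 2". Their score is then larger even though they find pairs about as often.

Your outcome is the raw rate of finding both. No lone-target baseline enters it, so a shift in that baseline, whatever its cause, cannot inflate your result. Your groups also receive the same instruction.

For each student, divide the number of two-T displays with both found by the number presented. Displays that time out before both are clicked count as failures. Compare the group means with students as the unit of analysis, and give the difference with a confidence interval. Put the instruction and time limit in your methods, and run the project as designed.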